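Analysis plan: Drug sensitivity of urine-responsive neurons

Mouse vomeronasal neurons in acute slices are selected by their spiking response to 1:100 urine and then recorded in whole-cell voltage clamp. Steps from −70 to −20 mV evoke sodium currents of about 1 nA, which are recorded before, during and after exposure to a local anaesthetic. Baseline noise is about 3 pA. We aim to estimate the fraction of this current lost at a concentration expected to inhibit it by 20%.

Partial block is measurable when the current removed comfortably exceeds the noise. Urine-evoked currents of a few picoamperes fail that test, which is when screening for large responses to the sulfated steroid E1050 pays off. Here urine only identifies the cells. The measured current comes from a voltage step, and the expected loss is about 200 pA.

We will therefore keep urine for selection and use the standard analysis. After leak subtraction, we will calculate 1 − I(drug)/I(control) per neuron, verify stable series resistance and washout, and report the mean with its confidence interval.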